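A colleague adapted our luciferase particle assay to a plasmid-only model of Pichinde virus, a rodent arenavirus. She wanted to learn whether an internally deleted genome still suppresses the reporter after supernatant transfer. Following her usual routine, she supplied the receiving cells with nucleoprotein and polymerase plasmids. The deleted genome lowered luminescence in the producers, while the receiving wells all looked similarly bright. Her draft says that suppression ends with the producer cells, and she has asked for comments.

Repeat the transfer onto cells that have received no plasmids, and base the conclusion on those cells if they give enough light. Deleted genomes are thought to compete for scarce nucleoprotein and polymerase. Supplying both generously may let wells glow about equally even when their inputs differ. In the Tacaribe system, this treatment can hide most of the inhibition despite reduced minigenome packaging.

She should keep a supplemented plate alongside, fed from the same supernatants. On each plate, she should divide the deleted-genome reading by that plate's control reading. A value below one without helpers and close to one with them would overturn her draft conclusion.

The plasmid-free control must sit well above the background transferred from producers lacking polymerase, and diluting its supernatant must reduce the reading. If her system needs helpers to give any signal, she should scale them to well area, titrate them and check dilution again.

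The Tacaribe evidence is narrow and may not extend to Pichinde, which is why she needs both plates.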